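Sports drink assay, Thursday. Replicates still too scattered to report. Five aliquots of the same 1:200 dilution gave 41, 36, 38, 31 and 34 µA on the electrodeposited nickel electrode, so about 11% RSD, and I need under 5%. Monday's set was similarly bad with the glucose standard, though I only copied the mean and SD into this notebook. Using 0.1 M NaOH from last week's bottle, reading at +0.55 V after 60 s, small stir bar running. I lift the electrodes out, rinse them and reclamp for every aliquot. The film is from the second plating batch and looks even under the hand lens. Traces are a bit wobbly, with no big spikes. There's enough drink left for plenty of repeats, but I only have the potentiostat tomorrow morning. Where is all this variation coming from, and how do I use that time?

My best bet is the reclamping. With the bar running, current depends on where the electrode sits in the flow, and I change that for every aliquot. Stirring would explain the wobble too, and Monday's scattered standard argues against the drink itself.

For tomorrow:

- I'll make fresh 0.1 M NaOH, clamp everything once, and cycle from 0 to +0.65 V until the nickel peaks overlap.
- I'll take five readings of one solution untouched, then five with reclamping, averaging 50 to 60 s. If only the second set scatters, it's positioning, and I'll exchange equal volumes by pipette from then on.
- If both scatter, I'll check for bubbles, mix, stop the stirrer for 30 s, then step the potential and read at 60 s. Standards will need the same treatment.
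- If readings fall steadily, as today's hint they might, I'll rerun the CV. Smaller nickel peaks suggest film loss and a replacement electrode. Otherwise, I'll recondition and bracket samples with standards.

Once I'm under 5%, I'll run a blank, four standards and five aliquots, saving every trace. If that hasn't happened within an hour, I'll switch to standard addition in one undisturbed cell, recording the baseline, the drink and three glucose spikes, in triplicate. Nickel also responds to other sugars, so I'll report glucose equivalents.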